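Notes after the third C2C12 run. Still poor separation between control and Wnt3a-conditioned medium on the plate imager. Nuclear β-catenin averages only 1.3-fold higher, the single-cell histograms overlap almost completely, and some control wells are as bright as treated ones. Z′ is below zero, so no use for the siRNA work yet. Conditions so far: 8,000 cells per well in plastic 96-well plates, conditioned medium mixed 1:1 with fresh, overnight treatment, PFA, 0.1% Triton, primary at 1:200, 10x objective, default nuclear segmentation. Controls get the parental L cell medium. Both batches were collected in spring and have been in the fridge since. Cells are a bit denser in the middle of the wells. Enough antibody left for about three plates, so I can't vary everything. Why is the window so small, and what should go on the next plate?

My best bet is a weak stimulus from old medium, compounded by crowding and junctional signal bleeding into nuclei at 10x. Overnight may also miss the peak.

First I'll reanalyse existing images with shrunken nuclear masks and background subtraction, checking whether bright controls are just denser.

Next comes half an optical-bottom plate at 20x, staining unchanged, with 3,000 cells per well, settled for 20 minutes at room temperature for even spreading. I'll compare control medium, old Wnt3a medium, 100 ng/ml recombinant Wnt3a and 5 µM CHIR99021, at four hours and overnight, in quadruplicate, plus secondary-only wells.

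If recombinant beats old medium, I'll replace the batch. If only CHIR works, I'll titrate fresh ligand. If even CHIR barely separates, I'll check Axin2 by qPCR and, if it's induced, switch to a TCF luciferase reporter.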